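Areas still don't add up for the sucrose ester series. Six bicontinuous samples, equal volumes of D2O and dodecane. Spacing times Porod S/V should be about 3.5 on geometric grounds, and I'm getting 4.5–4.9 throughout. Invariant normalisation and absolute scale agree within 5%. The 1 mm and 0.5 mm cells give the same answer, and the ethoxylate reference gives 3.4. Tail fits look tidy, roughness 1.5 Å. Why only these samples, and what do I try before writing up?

I'd suspect extra high-q scattering from the sucrose headgroups. They are bulky, retain their carbon-bound hydrogens and sit in D2O, so they probably form a third contrast level, adding a film-like q⁻² term. A Porod fit can absorb that signal as more area and less roughness while still looking tidy, so don't read 1.5 Å as a sharp interface. Ethoxylate heads are thinner chains and should contribute less. This mechanism is unproven, and contrast variation is the test.

Your checks largely exclude calibration and multiple scattering, but both normalisations use the same Porod constant, so they would share this bias.

There are two other candidates. Commercial sucrose esters are mixtures, and monoester-rich micelles in the water could add a shoulder. Alternatively, the area may be real, since 3.5 depends on the structural model and a more wrinkled or disordered film can exceed it.

I'd try these in order:

- Fix the background B independently, since a floating one can absorb the excess, and plot (I − B)q⁴exp(q²t²) against q, where t is the roughness. A shoulder or rise that survives plausible changes in B and t means the model fails.
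- Refit with upper limits of about 0.15, 0.2 and 0.3 Å⁻¹, staying well above the peak and holding the background fixed. If the area falls as you exclude high q, the tail is contaminated, and narrowing the window is no cure.
- Divide S/V by the number density of interfacial surfactant, allowing for any cosurfactant, and compare with the area per molecule from surface tension. Agreement favours real area, while a 30 to 40% excess favours an artefact.
- Fit all six together with a shared roughness and a film or small-particle term scaled to surfactant concentration. A radius near 5 Å suggests headgroups, while 20 Å or so suggests micelles. Measuring sucrose in D2O at the same headgroup concentration gives a rough check on the amplitude.
- If you can get beamtime, repeat one sample with the water near the sucrose match point, roughly 45% D2O. Count longer to offset the background, and see whether the product drops towards 3.5.

If it remains unresolved, write up the spacings and correlation lengths as they stand. With a plateau, call S/V and roughness apparent and state the fitting range. Without one, withhold the roughness and omit S/V or flag it as a probable overestimate. I wouldn't claim an unusual structure from this ratio alone.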